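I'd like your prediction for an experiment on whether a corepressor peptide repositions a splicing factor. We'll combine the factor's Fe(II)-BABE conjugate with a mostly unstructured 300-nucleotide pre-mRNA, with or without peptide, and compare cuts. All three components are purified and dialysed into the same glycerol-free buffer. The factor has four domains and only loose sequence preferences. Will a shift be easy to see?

Glycerol carried in with the peptide would be most people's first worry, but your dialysis removes it. Consider, though, how much bare RNA you are giving a protein that isn't choosy. Molecules like that distribute themselves over many low-affinity positions, and the measurement sums them all. Your peptide could move the properly bound factor while cuts from incidental binding blur the change, leaving you to report no effect.

You may see more by adding dilute nuclear extract. Although it absorbs some radicals, it can yield more distinct cleavage, probably by supplying competitors for the low-affinity positions. Whether it helps your factor needs checking.

Alongside your purified tubes, try 9% splicing-competent extract with 1 mM ATP and 20 mM creatine phosphate. Keep RNA at 0.1 µM and conjugate about ten times higher. Choose the mixture giving the largest repeatable ratios over mock-conjugated cysteine-free protein treated identically, and make your peptide comparison there.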